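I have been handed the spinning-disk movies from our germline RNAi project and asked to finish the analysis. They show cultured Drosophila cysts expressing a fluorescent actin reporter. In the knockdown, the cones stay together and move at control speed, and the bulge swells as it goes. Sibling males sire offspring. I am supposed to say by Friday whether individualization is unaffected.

What do these movies actually measure? They track actin, and cones can move beautifully while leaving spermatids unenclosed. Offspring only tell me that some cysts work. Half could be failing, though I have little evidence on how often that happens. I need electron micrographs of mature cysts from several knockdown and control males, choosing central cysts with dark major mitochondrial derivatives. I will score individual membranes and leftover cytoplasm separately, since enclosed spermatids can remain uncleared. Both must match controls within a margin I fix first. Friday's answer is "unresolved."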